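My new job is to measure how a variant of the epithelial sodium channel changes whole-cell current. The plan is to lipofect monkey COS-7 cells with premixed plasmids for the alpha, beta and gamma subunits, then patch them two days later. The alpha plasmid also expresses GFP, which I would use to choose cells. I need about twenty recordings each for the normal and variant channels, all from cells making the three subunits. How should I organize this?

Three subunits sit on three plasmids, and only one of those has a marker. A green cell with little current could mean a weak variant or a missing subunit, and I would be spending a whole recording on that ambiguity.

In A549 cells a day after Lipofectamine 2000, with matched backbones and no optimization, only about half of expressing cells detectably express all of three plasmids. If some of the rest are merely making a reporter below the detection limit, the true share would be higher, but I still couldn't tell which cells those were. I have different cells and an extra day, so I need my own number.

Adding more DNA is tempting, but tripling DNA and lipid doesn't improve the share in A549 cells. I'll begin at 2 µg in total per million cells and put my effort into a pilot:

1. I'll leave GFP with alpha, and add separately expressed eCFP to the beta plasmid and mCherry to the gamma plasmid.
2. I'll image single-plasmid dishes on the recording rig to unmix the channels. Reporters may well be dimmer in the mix, so I'll choose exposures with that in mind.
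3. I'll set each color's threshold using a dish that gets only the other two plasmids.
4. On day two, I'll divide the number of triple-positive cells by the number of green cells, separately for the normal and variant mixes.
5. I'll use the triple-positive count per coverslip to decide how many coverslips will supply forty recordings, allowing for failed seals.

Choosing by three colors won't necessarily make the currents less variable than choosing by green. The pilot will show whether green predicts the other two well enough to spare me the trouble. With only twenty cells per group, I can tolerate about one doubtful cell in each. If at least 95% of green cells are triple-positive in both mixes, I'll pick by GFP. Otherwise, I'll check all three colors before lowering the pipette.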